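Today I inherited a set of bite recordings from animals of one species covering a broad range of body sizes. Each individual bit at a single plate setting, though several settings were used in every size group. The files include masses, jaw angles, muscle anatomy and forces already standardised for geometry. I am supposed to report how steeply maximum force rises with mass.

A bite's shortfall from peak depends on how far the jaw is from that animal's own best angle, which may change with size. My small animals opened wider, yet they could be closer to theirs. One pooled curve might therefore tilt the slope the wrong way.

I will fit an anatomical force-angle curve per size group and regress the optima on mass, pooling only if warranted. Then I will divide each force by its predicted fraction of peak and redo the log-log regression. Evidence for shifting optima is thin, so I will check that any trend survives dropping sparse groups.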